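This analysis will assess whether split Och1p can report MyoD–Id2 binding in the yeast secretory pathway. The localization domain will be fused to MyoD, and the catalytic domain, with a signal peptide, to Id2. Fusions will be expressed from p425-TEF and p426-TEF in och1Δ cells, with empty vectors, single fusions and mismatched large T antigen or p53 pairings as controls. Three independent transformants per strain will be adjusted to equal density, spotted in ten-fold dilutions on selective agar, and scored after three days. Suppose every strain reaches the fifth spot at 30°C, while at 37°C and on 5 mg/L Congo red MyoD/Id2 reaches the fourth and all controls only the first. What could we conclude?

Let's start with what growth reports. Without Och1p, yeast cannot initiate the outer mannan chain, so the wall is weak and the cells struggle with heat and Congo red. The catalytic domain alone should travel through the Golgi and leave. If Id2 binds the anchored MyoD, that domain is held where it can work. We see three extra dilution steps, roughly a thousandfold in plating terms, under both stresses.

Now, what else differs between our strains? Each makes different proteins from high-copy plasmids, so we might wonder whether the controls are simply being poisoned. But every strain reaches the fifth spot at 30°C. Spotting could hide a modest burden, so toxicity that appears only under stress is conceivable. However, it would have to be severe and affect every control, including empty vectors that make no fusion at all. The single fusions also contain the very proteins present in the strain that grows. Toxicity cannot reasonably produce this pattern.

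We should also ask whether one half could rescue unaided, for instance because the overexpressed catalytic domain modifies enough substrate in transit. That would matter if it approached the rescue by the pair, but the single fusion grows no better than empty vector. The mismatched pairs add that supplying both halves with unrelated partners is insufficient. We haven't shown that those fusions accumulate equally well, which slightly softens that comparison, but MyoD and Id2 are established partners and their binding is much the simplest explanation.

So we can conclude that split Och1p reports MyoD–Id2 binding in the yeast secretory pathway, restoring enough function to rescue both growth defects. The readout is qualitative: the thousandfold difference gives us neither an affinity nor the fraction of enzyme activity recovered.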